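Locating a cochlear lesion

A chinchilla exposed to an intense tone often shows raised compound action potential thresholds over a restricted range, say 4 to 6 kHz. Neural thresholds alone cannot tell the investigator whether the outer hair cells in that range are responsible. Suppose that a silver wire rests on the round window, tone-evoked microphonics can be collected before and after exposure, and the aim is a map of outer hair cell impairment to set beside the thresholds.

Place a suppressor tone at the frequency of the region you want to examine, and record the microphonic (CM) to a probe about an octave lower. For the 5-kHz region, pair a 5-kHz suppressor with a probe near 2.4 kHz. Extract amplitude and phase at the probe frequency and form the complex difference CM(probe) − CM(probe + suppressor). This residual represents the cells saturated by the suppressor, so it describes the suppressor's place.

A single tone is less informative because healthy regions keep contributing. A 35-dB threshold notch costs the ordinary CM about 7 dB at most, but the residual roughly 15 dB. Two nearly equal frequencies also reveal damage, but inefficiently. Phase turns so quickly at the probe's peak that adjacent cells oppose one another. At 4 kHz, expect their residual to lie about 18 dB below the probe-alone CM, even when the spectrum visibly ripples. Farther toward the base the currents reinforce, and the shortfall is only about 8 dB. Reserve a suppressor 40 Hz below the probe for questions about the peak itself.

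Use separate speakers, beginning with 30 dB SPL for the probe and 55 dB SPL for the suppressor. Much stronger suppression may conceal lost amplification. With independent noise, a shortfall of D dB requires 2 × 10^(D/10) times the averages in each condition to recover the original signal-to-noise ratio: about 13-fold for octave spacing and 125-fold for close spacing. Confirm this at several adjacent frequencies first.

Record everything twice and take half the difference as noise. Accept baselines that clear it by 6 dB and repeat within about 5 dB. Sweep at a constant ratio, graph the change against suppressor frequency, and inspect probes below about 2 kHz for steep phase slopes suggesting neural pickup.

The supporting evidence is sparse and excludes apical lesions. Verify that different ratios and the neural thresholds all identify the same region.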